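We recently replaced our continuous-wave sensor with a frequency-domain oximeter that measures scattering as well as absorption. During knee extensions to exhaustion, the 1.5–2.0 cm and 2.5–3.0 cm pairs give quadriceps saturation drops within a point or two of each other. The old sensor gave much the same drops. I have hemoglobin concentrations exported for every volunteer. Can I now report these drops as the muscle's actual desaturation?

Not on that evidence. Your new instrument still samples a volume containing both fat and muscle. Working from slopes across distance largely cancels a thin absorber such as skin pigment, but millimetres of fat stay in the signal. Fat's saturation moves less with exercise, so both pairs, on either kind of device, can understate the drop together.

The most useful addition is an adipose thickness measurement under the probe for each volunteer. Take each person's drop from light work to exhaustion, plot it against thickness, and fit drop = a + b × thickness separately for the two pairs. Give b with its confidence interval. If it is negative, consider whether sex or fitness explains it. Otherwise, call the drops probably attenuated and allow for thickness when comparing volunteers. A flat line from a small or uniformly lean group settles nothing.

Also sum oxygenated and deoxygenated hemoglobin to get HbT, then compute 100 × (HbT_long − HbT_short)/HbT_short. A positive result suggests hemoglobin-rich muscle beneath a poorer layer. Neither check provides a correction factor.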